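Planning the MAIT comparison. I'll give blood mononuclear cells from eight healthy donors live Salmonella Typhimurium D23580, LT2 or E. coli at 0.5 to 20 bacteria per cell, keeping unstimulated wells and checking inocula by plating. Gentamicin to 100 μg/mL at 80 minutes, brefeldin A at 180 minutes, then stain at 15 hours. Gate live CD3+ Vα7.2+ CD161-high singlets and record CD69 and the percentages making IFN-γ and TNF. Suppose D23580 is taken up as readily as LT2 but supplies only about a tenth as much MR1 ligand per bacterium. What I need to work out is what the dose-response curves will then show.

Let's put ligand on the horizontal axis. With equal uptake, 20 D23580 per cell supplies about as much as 2 LT2, and 5 supplies about as much as 0.5. Our range therefore overlaps enough to show a shift.

Could IL-12 and IL-18 fill the gap without MR1? That response develops slowly, and brefeldin A blocks IL-12 secretion from three hours, so we expect only modest background, particularly for TNF.

Could one isolate kill the MAIT cells overnight? Gentamicin ends extracellular growth at 80 minutes, and Salmonella mainly damages the phagocytes it enters. We also score percentages among live MAIT cells, so indiscriminate loss would not lower them. We would need extensive, isolate-specific loss of responders, which is unlikely and would show in MAIT counts.

So we expect the D23580 cytokine curves to shift roughly tenfold to the right. LT2 and E. coli should rise early and may plateau, while D23580 stays near baseline at the lowest doses and, at 20, reaches about the LT2 response at 2. If LT2 saturates early, the gap will narrow at the top. CD69 should follow less sharply, since other stimuli induce it and brefeldin A limits its surface display.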